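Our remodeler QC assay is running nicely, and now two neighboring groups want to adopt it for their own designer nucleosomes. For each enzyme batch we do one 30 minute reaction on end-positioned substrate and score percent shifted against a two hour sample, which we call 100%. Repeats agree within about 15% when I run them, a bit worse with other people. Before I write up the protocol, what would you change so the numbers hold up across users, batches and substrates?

I'd first stop calling the two hour sample 100%. A weak batch or slow substrate may not have finished by then, which inflates its score, and designer nucleosomes can settle at different endpoints. Report shifted signal as a fraction of total nucleosome signal in each lane, and establish each substrate's plateau with excess reference enzyme, confirming that more time or enzyme changes nothing. With limiting ACF, and possibly other ISWI enzymes, a nucleosome with one defective acidic patch can look stably centered while still heading for the far end, so follow that combination once to about 90 hours beside the excess-enzyme reaction.

Then replace the single reading with a time course, say 0, 2, 5, 10, 20, 40 and 120 minutes, and fit both rate and amplitude. Near the plateau, batches that differ severalfold can look identical. For routine QC, three early points will do once you know the curve.

Give each group single-use aliquots of a reference enzyme and a standard wild-type nucleosome, and have them report rates relative to that pair, run the same day. Qualify enzyme batches on the standard substrate, and characterize new substrates with the reference enzyme. Unfamiliar products need mapping once, since an off-end nucleosome can migrate like starting material.

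Specify concentrations, linker length, temperature, ATP, magnesium and quench, and include a no-ATP lane and an annotated gel showing band boxes. Before setting acceptance limits, have everyone quantify the same image and then test a blinded half-strength sample. That separates analysis from handling differences and shows whether you'd catch a twofold loss.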